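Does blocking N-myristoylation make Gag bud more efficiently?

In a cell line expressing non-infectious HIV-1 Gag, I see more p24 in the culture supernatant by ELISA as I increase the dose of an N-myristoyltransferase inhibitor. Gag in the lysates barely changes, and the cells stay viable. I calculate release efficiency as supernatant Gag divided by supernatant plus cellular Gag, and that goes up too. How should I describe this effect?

Best answer: This pattern can arise when Gag fails to assemble and leaves the cell as soluble protein. ELISA detects it just as it detects Gag in particles, so your numerator can grow severalfold while budding all but stops.

Separate the two pools before claiming anything about efficiency. Use a dose that lowers clickable myristate incorporation and preserves viability. Clear the supernatant for 10 minutes at 3,000 g, keeping an aliquot for ELISA. Centrifuge the remainder through 20% sucrose for one hour at about 120,000 g and 4°C, and blot the same proportion of each pellet.

Calculate treated over matched vehicle for total, pelleted and cellular Gag. If these rise, fall and stay level respectively, describe blocked assembly with apparent soluble release. Relabel your current graph "total supernatant p24". Adding vehicle supernatant to a treated sample should restore a missing pellet band.

Evidence for the soluble form is indirect, so test the liquid above the cushion. Do not assume the same rise in primary macrophages or with myristoylation-site mutants.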